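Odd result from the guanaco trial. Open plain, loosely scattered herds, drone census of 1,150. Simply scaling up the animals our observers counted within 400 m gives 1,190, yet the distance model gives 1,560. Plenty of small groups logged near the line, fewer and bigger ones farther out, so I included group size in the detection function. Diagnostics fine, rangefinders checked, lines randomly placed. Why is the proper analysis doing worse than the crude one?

My best bet is that your observers split scattered herds into small groups near the line and lump them farther out. Sightings then decline with distance even if hardly any animals are missed. The model reads this as small groups being overlooked and adds animals already counted within the big ones. The size covariate can reinforce the error, and the fit still looks fine.

The quickest check is to plot total animals, rather than groups, in 50 m bands out to 400 m. The shape helps separate three causes, likeliest first:

1. If animal totals stay roughly flat while groups decline, grouping is the problem. Analyse the data as a 400 m strip transect, with variance from differences between lines. That is a proper analysis when detection is nearly complete.

2. If animals pile up in the first band, observers may be ranging the nearest guanaco instead of the group centre, which pulls wide herds towards the line. Ask what they aimed at, and correct positions from the imagery if it was simultaneous.

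3. If animal totals fall steadily, you may really be missing some, and the drone could be low too. Have a second person recount a sample of images, and check that coverage and dates match. Keep the distance model if the drone count proves short.

Also recalculate the strip estimate at 100, 200 and 300 m. It should hover near 1,190 if grouping is responsible, but climb towards 1,560 in narrower strips under the other two explanations. Bootstrap both estimators together by line to see how firm the gap is, since the model's interval may well include 1,150.

For the next trial, fix a grouping rule, such as animals within 50 m of a neighbour, and range to the centre. Where herds have no clear edges, tally individuals by distance band instead. Flying the drone over a few lines during the count will show directly how observers divide the same herds.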